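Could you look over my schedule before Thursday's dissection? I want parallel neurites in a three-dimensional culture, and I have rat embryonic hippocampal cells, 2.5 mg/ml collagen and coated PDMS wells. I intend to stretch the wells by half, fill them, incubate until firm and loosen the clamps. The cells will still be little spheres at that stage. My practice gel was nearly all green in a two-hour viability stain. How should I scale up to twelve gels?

Loosen the clamps before the gels go into the incubator. Shortening firm collagen by that much can kill most neurons within three days, spheres included, and your green stain came too soon to reveal it. Timing matters more than the amount of stretch.

Before Thursday, cast some labelled collagen and find the earliest release that aligns it once short fibrils are visible. Expect about five minutes at room temperature. At three minutes there is usually too little to orient. Avoid drifting later for convenience, because the safe upper limit has not been established.

On the day, stagger the twelve castings and give each a timer. Stretch by 30–40%, which is enough, add the ice-cold mixture, and release at your calibrated time. Follow with half an hour at 37 °C, then add medium. Cast unstretched controls too.

On Sunday or later, compare both groups using live/dead dyes and a metabolic readout. Check separately that fibrils and neurites run at right angles to the stretch. Replace the practice gel, and any others that set while clamped.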